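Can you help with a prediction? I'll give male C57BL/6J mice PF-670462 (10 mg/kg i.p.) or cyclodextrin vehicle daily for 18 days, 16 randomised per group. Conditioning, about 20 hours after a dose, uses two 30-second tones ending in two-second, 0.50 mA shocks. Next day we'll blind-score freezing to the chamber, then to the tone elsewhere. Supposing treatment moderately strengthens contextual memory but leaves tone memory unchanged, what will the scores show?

Freezing reflects memory only if the groups experience a similar shock and are similarly able to express fear. A change in pain sensitivity would not cancel against vehicle, because it would alter the strength of training in one group alone. However, conditioning comes about 20 hours after dosing, when little of this short-lived drug should remain. A lasting change would be needed, large enough to alter the response to a clearly suprathreshold 0.50 mA shock. That is unlikely, and it would tend to move tone freezing as well as context freezing.

The drug can also delay the circadian clock, so equal clock times need not mean equal internal times. Under a normal light cycle, the offset should be modest, roughly an hour or two, and similar at training and testing. That is unlikely to conceal a moderate memory gain.

A ceiling could hide the improvement if controls already froze almost continuously. Two pairings at this intensity usually produce intermediate contextual freezing in C57BL/6J mice, leaving room for an increase.

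The scores should therefore show more freezing to the conditioning chamber in treated mice and similar freezing to the tone in both groups. As a rough illustration, context freezing might be 35–45% with vehicle and 50–60% with drug, with both groups near 50–70% during the tone and low before it in the new setting. Sixteen mice per group gives a reasonable, though not certain, chance of detecting that contextual difference.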